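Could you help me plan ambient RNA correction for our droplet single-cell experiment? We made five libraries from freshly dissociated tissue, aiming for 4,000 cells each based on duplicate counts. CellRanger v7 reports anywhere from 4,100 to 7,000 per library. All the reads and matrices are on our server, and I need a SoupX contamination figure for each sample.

Running SoupX immediately could overstate contamination severalfold in your largest libraries, whose additional "cells" may be empty droplets. Inspect their log-UMI histograms. Wherever a distinct low peak accompanies the excess, reprocess with `--force-cells=4800`, which leaves 20% headroom. That is the main fix. Keep part of the peak in view, lifting the limit if necessary. Then filter at each sample's own valley, retaining groups with distinctive markers, and recluster before estimating against all raw droplets. Experience with this is narrow, so verify that slightly different limits yield comparable figures.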